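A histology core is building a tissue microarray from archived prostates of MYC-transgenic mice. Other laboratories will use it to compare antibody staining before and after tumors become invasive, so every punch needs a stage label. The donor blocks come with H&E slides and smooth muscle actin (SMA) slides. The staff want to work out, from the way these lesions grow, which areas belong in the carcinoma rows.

A normal gland has two cellular boundaries, an inner basal layer and an outer muscle sheath. Each section freezes one moment in their disappearance.

Under MYC, muscle goes first. Three states therefore occur: both boundaries are present, only basal cells remain, or neither remains. SMA looks the same in the last two, so selecting by SMA would put in situ cribriform glands into carcinoma rows.

Separating those states takes a basal marker, keratin 5 or p63, on an adjacent section. A negative result could also reflect failed staining or a cut that missed sparse cells. Hence benign glands must stain, and another level must agree. Since invasion means entering surrounding tissue, H&E must also show infiltration of stroma or fat. Only areas meeting all these conditions qualify as unequivocal carcinoma.

Small buds extending from cribriform glands into stroma are transitional, so label them apparent microinvasion and record their basal status. Atypia dips at this stage, below that of intraepithelial neoplasia, so nuclei cannot rank the punches.

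This sequence was described in FVB mice. Check it on serial sections before including other strains.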